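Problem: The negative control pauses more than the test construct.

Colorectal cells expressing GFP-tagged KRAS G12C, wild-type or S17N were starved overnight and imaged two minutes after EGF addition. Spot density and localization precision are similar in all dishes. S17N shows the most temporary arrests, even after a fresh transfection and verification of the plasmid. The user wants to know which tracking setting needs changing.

The control is a dominant-negative mutant, imaged just as EGF has brought SOS1 to the membrane. S17N holds exchange factor several times more tightly than wild-type does, and recruited SOS1 can spend about twice as much time trapped as BRAF. Because any slow partner can arrest KRAS, the excess may be real. Do not tune the settings to remove it.

1. Use starved or EGFR-inhibited wild-type as the low-trapping control.
2. Track SOS1 and BRAF two minutes after EGF, and divide trapped time by tracked time for each.
3. Compare distributions of zone size. S17N should resemble SOS1, with slightly larger zones than BRAF. Individual events and durations will not separate them.
4. Image S17N and SOS1 in two colors, comparing area-normalized pair-distance distributions against an inert membrane protein.
5. Measure GTP loading by pull-down. Low loading with high trapping and SOS1 colocalization suggests unproductive binding to the activator.

Not every laboratory sees this pattern, and the explanation rests on correlation. Deplete SOS1 in your cells before naming it as the cause.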